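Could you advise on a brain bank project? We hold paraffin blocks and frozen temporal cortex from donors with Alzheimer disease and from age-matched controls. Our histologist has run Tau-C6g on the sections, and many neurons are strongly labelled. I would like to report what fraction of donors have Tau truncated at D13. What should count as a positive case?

Tau-C6g can stain paraffin brain sections without its epitope being present, as in wild-type mice, and Alzheimer staining can survive preadsorption. Your slides therefore cannot establish truncation. Run the frozen cortex on a denaturing western blot beside Caspase-6-digested recombinant human Tau, undigested Tau and Tau-knockout mouse brain. With the digest detected, count donors showing a Tau-sized band absent from both negative controls. Record the others as inconclusive, because the antibody can miss cleaved brain Tau. Evidence is limited and detection in vivo is unproven, so you may not obtain a true fraction.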